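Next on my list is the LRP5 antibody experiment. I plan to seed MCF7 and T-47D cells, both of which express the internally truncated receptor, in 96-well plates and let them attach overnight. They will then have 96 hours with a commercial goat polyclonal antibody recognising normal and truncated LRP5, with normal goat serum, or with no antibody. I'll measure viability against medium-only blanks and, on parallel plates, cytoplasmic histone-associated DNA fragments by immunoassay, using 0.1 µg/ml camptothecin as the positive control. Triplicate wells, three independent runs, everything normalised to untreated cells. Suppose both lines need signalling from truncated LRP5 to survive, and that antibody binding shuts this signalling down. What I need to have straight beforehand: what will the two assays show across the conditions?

In both lines, the LRP5 antibody will lower viability and raise cytoplasmic histone-associated DNA fragments relative to untreated cells. Normal goat serum should stay near the untreated values of 100% viability and onefold fragmentation. Camptothecin should raise fragmentation and lower viability.

The antibody shuts off a signal these cells need, and 96 hours allows time for apoptosis and cell loss. Its binding to normal LRP5 does not prevent this. The two lines need not respond equally, and MCF7 may give a smaller fragmentation signal because it lacks caspase-3.

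Could the preparation simply be toxic? That would take something like a preservative carried over at a harmful concentration, and nothing here suggests it. Commercial antibody is normally diluted a hundredfold or more, the label will show whether azide is present, and the serum wells cover general effects of goat proteins. Any toxicity would also add to the killing expected from receptor blockade, so the predicted pattern stands: fewer viable cells and more apoptosis with the antibody than with either negative control.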